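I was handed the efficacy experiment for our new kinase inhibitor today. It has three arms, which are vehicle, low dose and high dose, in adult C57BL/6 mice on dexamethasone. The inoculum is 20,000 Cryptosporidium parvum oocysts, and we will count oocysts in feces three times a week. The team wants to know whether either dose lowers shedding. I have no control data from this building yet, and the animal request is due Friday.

My first instinct is one mouse per cage, since that stops cross-infection and makes every animal a replicate. But what I need above all is a vehicle arm that sheds well, and isolation puts that at risk. I would have to expect around four in ten controls to stay negative, with output down perhaps tenfold. In fours, nearly all should shed. I can't demonstrate a reduction from almost nothing.

So I will request fours in every arm for the whole experiment. Pairs are a tempting compromise, but I have no grounds to think they would work. Nobody knows whether the cause is warmth, stress or re-exposure, and the size of the effect rests on one laboratory's work. I will pilot grouped controls here to get our own shedding rate and variance.

How do I tell whose pellets are whose? I will mark ears and give each mouse about ten minutes in a clean beaker on every sampling day. One mouse cannot represent a cage, because it might stay negative while its neighbor becomes gravely ill.

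Sharing cages has a statistical price, which is a multiplier of 1 + (m − 1)ρ for m cagemates with correlation ρ. If the pilot calls for eight independent mice per arm, correlations of 0.1, 0.3 and 0.5 mean three, four and five cages. I will provisionally request five per arm, or sixty mice, from a single shipment to limit microbiota differences. Whole cages get randomized.

My outcome will be log(mean + 1) of each animal's counts over time, with nonshedders retained and cage as a random effect. Before looking at the inhibitor, I will check the frequency and intensity of control shedding against the plan and verify some samples, including negatives, by flow cytometry. The report must describe the housing and every death or separation.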